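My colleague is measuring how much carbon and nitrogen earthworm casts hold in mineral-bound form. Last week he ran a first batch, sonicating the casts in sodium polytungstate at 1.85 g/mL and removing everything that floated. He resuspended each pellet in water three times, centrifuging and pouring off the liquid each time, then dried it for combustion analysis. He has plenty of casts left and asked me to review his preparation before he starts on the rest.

Most people would clean the pellet just as he did, and spin harder if the liquid looked brown. But the pellet is saturated with sodium, and as the salt is diluted, particles probably disperse and organic matter dissolves. No spin brings dissolved carbon back. In topsoil, expect three washes to cost roughly a tenth of total carbon, and carbon-rich material may lose more.

I advised him to aspirate the liquid and dry the pellet unwashed at about 50 °C, along with any transfer water. He should weigh it with its salt and grind all of it. Pool carbon is then measured concentration × salt-inclusive mass / starting dry cast mass, in which the salt dilution cancels. Nitrogen works the same way.

Because reagent stays in the sample, he must first test the powder for C and N and use a low-nitrogen grade. Summed pools should approach the content of whole casts. The size of the loss is uncertain for casts, so he should run unwashed replicates of the first batch before trusting it.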